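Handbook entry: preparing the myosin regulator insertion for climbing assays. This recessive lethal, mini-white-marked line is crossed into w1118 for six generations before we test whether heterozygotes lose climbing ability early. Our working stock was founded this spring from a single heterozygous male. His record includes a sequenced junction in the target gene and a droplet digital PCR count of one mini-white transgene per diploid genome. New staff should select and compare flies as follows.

1. Read the founder's record to see whether colour is a sufficient guide. Stocks with two insertions can split into different shades during backcrossing. The wanted allele may be the paler one, and neither lethality nor a change in mRNA identifies it, so such stocks need every shade isolated and genotyped. This founder had one copy at the correct site, so ordinary selection by pigment is appropriate.

2. Cross pigmented virgins to w1118 males. Recombination occurs in females and replaces the background around the insertion.

3. Pool pigmented, non-balancer virgin daughters and repeat until six generations are complete. Do not keep separate shade lines, because all pigment here comes from the same element.

4. Collect carriers and white-eyed siblings from the same bottles, matched for age and sex. They share their rearing conditions and nearly all their background.

5. Run the climbing assay as usual. If you also measure the transcript, use about six biological replicates, since a real heterozygote may be only a quarter below normal, or about 0.4 qPCR cycles.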